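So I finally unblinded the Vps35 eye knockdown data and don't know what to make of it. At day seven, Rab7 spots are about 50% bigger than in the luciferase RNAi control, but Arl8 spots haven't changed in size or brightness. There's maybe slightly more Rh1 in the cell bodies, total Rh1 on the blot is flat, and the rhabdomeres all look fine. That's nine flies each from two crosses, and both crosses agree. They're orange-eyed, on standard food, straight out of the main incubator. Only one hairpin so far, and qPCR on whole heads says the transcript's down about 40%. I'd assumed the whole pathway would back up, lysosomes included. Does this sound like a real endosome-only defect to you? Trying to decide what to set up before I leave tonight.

The Rab7 enlargement is plausibly real, but it's too early to call it endosome-only. Retromer acts at endosomes, so a partial knockdown could well show there first. Your flies are also young, pigmented and presumably in modest light, so their lysosomes may simply be coping with a small load.

The rest fits. Most Rh1 sits in the rhabdomeres, so a small shift into cell bodies wouldn't move the blot, although I wouldn't count that shift until it's measured. Whole-head qPCR includes plenty of untargeted tissue, so the eye knockdown may be well above 40%. Your main weakness is the single hairpin, because both crosses would share any off-target effect.

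Tonight, cross your driver to a second, non-overlapping hairpin, alongside the original and luciferase, with two or three vials each at 25°C. If you don't have one, order it and start the others anyway. Check that eye colours match, since paler knockdown eyes would receive more light and could have larger endosomes for that reason alone.

Split the progeny between your usual conditions and bright 12-hour days with dark nights, starting at around 2,000 lux at the same temperature. Constant bright light can cluster Arl8 in controls too, hiding a difference. Take about ten flies per group at days 7 and 14 for Rab7, Arl8, Rh1 and phalloidin, and keep some incubator flies to day 21. The right dose for your orange-eyed knockdown is uncertain, so put any spare adults from the current crosses on this cycle tonight as a pilot. Strong retromer loss can damage rhabdomeres within days despite dark nights, so check them around day four and dim or shorten the exposure if they deteriorate. Meanwhile, if your existing images are co-stained, measure Rh1 within the Rab7 spots, which is more sensitive than the blot.

If the second hairpin reproduces the enlargement and Arl8 stays normal with light and age, you have a good case for a mainly endosomal defect, though you'd need an Rh1 clearance assay to say the lysosomes work normally. If Arl8 changes later, you've caught the first stage of the backup you expected. Should the hairpins disagree, Vps35 mutant eye clones or an RNAi-resistant rescue would settle it.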